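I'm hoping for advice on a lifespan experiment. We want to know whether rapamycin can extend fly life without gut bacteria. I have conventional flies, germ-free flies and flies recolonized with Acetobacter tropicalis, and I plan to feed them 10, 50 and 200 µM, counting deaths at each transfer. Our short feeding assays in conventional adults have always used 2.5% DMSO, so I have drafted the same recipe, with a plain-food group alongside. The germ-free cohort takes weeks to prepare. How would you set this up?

Cut the DMSO tenfold before you commit that cohort. Germ-free adults can die from 2.5% DMSO alone in a few days, even where conventional adults look fine. Flies lost that early never get to show a longevity benefit, and you might conclude that rapamycin needs bacteria. Your plain-food group would tell you what had gone wrong, but you would still have to start over.

Build the recipe around 0.25%. Divide each dose by 0.0025 to get stocks of 4, 20 and 80 mM, and mix 250 µL into each 100 mL of food.

Make the 80 mM stock first, and see that it is fully dissolved before you sterilize it through a DMSO-compatible filter. Should it stay cloudy, use a smaller top dose, disperse the drug in the food, or validate a different carrier. Don't increase DMSO to a level you haven't tried in germ-free flies.

Next, put a small germ-free group on your lifespan diet with and without vehicle, ideally for the whole intended duration. Follow males and females separately, as either sex can be the more sensitive to a chemical. Although 0.25% can be workable for weeks, the support comes from a single strain and doesn't establish lifelong safety.

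For the main run, hold DMSO at that same level in every dose and all three microbial groups. Fresh conventional flies on the new recipe provide your comparability.

Each group needs its own vehicle vials and plain-food vials. That includes the Acetobacter group, because flies carrying this species can survive worse on 0.25% DMSO than germ-free flies do, for reasons nobody has established.

When the counts are in, check that the two control curves agree within each group. If the vehicle shortens life, lower it and repeat. If they agree, estimate life extension relative to each group's own vehicle curve, and compare the three estimates.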